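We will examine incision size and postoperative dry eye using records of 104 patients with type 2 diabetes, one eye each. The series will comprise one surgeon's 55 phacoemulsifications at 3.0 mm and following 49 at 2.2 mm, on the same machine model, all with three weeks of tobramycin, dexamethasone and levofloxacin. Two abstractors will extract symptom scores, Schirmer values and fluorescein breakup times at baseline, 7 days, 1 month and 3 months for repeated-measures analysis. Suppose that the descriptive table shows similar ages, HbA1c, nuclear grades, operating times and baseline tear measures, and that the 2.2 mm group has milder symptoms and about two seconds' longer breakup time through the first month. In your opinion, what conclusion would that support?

The result would support the conclusion that 2.2 mm incisions are associated with milder dry eye and a more stable tear film during the first month in these diabetic patients. Successive series could mislead if the later patients had softer cataracts or quicker operations, but nuclear grades and operating times were similar, as were age, HbA1c and baseline tear measures. The surgeon, machine model and drops were also shared, leaving little reason to attribute a two-second difference to the change of period. A smaller wound cuts fewer corneal nerves, so incision size is the most plausible explanation, with the usual confidence of a well-matched retrospective comparison.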